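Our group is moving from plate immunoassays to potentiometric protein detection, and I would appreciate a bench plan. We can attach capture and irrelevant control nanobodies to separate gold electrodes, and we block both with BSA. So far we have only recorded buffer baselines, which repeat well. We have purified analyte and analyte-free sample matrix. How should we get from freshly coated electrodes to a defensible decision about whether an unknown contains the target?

Your first priority is a control that holds still when it meets protein. BSA and repeatable baselines do not ensure this. Passing contact with nontarget proteins can raise its potential, even when a mass measurement would show nothing left behind.

Your result is the sensing shift minus the control shift. A rising control therefore enlarges a negative response and eats into a positive one. With specific shifts on the order of ten millivolts, that error can decide the call.

Begin by coupling the nanobodies in buffer containing 0.1% BSA, and rinse with that buffer and with 1× PBS. Reserve some controls in plain PBS. **Leave all the other electrodes, of both kinds, overnight at 4 °C in 1× PBS containing 10 nM lysozyme**, which is about 0.14 µg/mL. The aim is to suppress the protein-induced shift while keeping target recognition.

Next morning, rinse with 1× PBS and incubate in blank sample buffer for 15 minutes at room temperature. Rinse with 0.001× PBS and record the baseline there. Each sample then gets 15 minutes at physiological ionic strength, followed by an identical rinse and reading.

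Before running unknowns, expose conditioned spares and the reserved controls to your matrix and your whole analyte range. The conditioned ones should remain within blank variability. If the reserved ones do too, you can drop the lysozyme.

Graph every electrode before subtracting, and confirm that the capture electrode still binds and produces the dose dependence. Give it unrelated proteins as well, because two nanobody surfaces may shift opposite ways. Set your cutoff at the mean of protein-exposed controls minus three standard deviations if binding lowers potential, or plus three if it raises it.

The recipe has had little testing across surfaces, and why it works is unsettled. Keep watching controls in real samples. Lysozyme is unsuitable for lysozyme or egg-residue assays and may associate with acidic targets. Where it causes trouble, screen other dilute protein blockers for a flat control and intact response.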